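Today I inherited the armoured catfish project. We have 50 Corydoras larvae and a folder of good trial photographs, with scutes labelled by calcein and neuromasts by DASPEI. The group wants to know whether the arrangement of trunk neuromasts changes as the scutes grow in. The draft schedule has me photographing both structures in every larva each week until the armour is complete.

These counts arise when living sensory cells take up dye, so a blank spot can mean either no neuromast or no uptake. In sticklebacks, calcein can be repeated weekly, but repeated DASPEI is said to become unreliable. If catfish behave similarly, I could record false losses and late arrivals. Our photographs only show that a first exposure works.

The evidence is thin, varies between labs and may not transfer to catfish. Until I know, I will divide the larvae three ways.

Eight will get only calcein, weekly, for scute histories.

Thirty will be sampled across development. Each gets 0.2% calcein for 10 minutes, then 0.025% DASPEI for 15 minutes a day or two later, and is retired after imaging. Those are stickleback doses, so I must confirm tolerance. Sorting by scute count will give me a sequence inferred across animals.

Twelve will get DASPEI throughout the schedule, for comparison with the once-stained siblings at matching stages. Only if their counts agree to the end will I trust individual neuromast histories.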